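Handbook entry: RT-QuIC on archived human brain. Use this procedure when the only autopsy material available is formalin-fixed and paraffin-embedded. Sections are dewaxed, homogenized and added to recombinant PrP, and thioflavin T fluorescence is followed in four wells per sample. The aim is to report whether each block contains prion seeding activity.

1. Deface every block with a new blade and sample with a second new blade. Recut suspect samples this way, because rerunning a homogenate cannot exclude carry-over. Settle this first, as needless dilution loses weak cases.
2. Titrate known positives and dozens of negatives, matched for formic acid treatment, from 10⁻² to 10⁻⁸. Positives alone can mislead: in one truncated hamster PrP assay, fixed cortex amplifies at 10⁻² to 10⁻³, yet some negatives react too.
3. Select the dilution that separates the groups best, starting with 10⁻⁴, which detects most sporadic CJD but misses some cases. Dilute 10% homogenate 1:1,000 in PBS with 0.1% SDS and 1× N-2, then add 2 µL to 98 µL of reaction mix.
4. Require at least two of four wells to rise, with mean maximum fluorescence above the same-dilution negatives' mean plus five standard deviations. Negatives occasionally give one rising well, so in that event run four more, judge all eight, and recut if it reacts again.
5. Confirm the settings on independent positives and dozens of matched negatives, then adopt them for unknowns.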